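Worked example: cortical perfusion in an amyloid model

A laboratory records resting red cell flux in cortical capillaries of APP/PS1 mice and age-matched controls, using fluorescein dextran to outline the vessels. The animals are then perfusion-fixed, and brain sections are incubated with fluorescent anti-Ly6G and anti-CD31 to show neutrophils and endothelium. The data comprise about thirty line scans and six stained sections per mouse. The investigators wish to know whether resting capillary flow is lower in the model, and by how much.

Whenever flow measurements accompany neutrophil labelling, establish when the antibody was applied. In a living amyloid mouse, even about 0.1 mg/kg of anti-Ly6G can increase flow, probably by loosening stalled neutrophils, while controls change little. The measured deficit then shrinks. Support for this effect is limited and varies among laboratories, so those who label in vivo should check flow on either side of the injection.

In this example, the antibody touched only fixed sections. It cannot have influenced the recordings, and the standard analysis applies.

First, extract flux from each line scan while blind to genotype, using the same vessel selection criteria throughout. Next, average the scans within each mouse, because vessels from one animal are not independent replicates. Compare these averages between genotypes, for example with Welch's t-test. Finally, express the deficit as one minus the ratio of the model mean to the control mean, with a confidence interval obtained by bootstrapping animals. Report this value without adjustment as the resting capillary flow deficit.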